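Add albumin at blood concentrations to cells displaying a binding protein, and they can shine more brightly with labelled target. Cells displaying non-binders stay dark, so it looks like improved affinity. The cause may be crowding, or less target sticking to the tube.

Now consider ammonium acetate, the customary buffer for weighing intact proteins by mass spectrometry. Run enzymatic iron-sulfur cluster assembly in it and you get clean spectra of a slowed reaction, possibly because acetate competes for iron or an enzyme site.

In both, something regarded as scenery is plentiful enough to change the result.

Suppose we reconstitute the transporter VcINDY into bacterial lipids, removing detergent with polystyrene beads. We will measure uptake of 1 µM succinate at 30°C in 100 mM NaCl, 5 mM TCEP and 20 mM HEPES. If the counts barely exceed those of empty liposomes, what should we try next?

Look for our albumin or acetate, the helper supplied in vast excess. At five thousand molecules per succinate, TCEP needs very little affinity to matter, and it carries three carboxylates to succinate's two. Our examples err in opposite directions, so the direction here has to be known: uptake falls. We could waste weeks remaking sound protein.

Despite its bulk, 5 mM TCEP shuts down VcINDY, probably by binding it. So change the buffer first. Assay the same preparation with no reductant, with 0.5 mM TCEP and with 5 mM β-mercaptoethanol, beside the original mixture and protein-free blanks. Match sodium and potassium, and measure final pH, because TCEP hydrochloride can acidify the solution. If the preparation is good, all three alternatives should transport. Revisit the reconstitution only if they also fail.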